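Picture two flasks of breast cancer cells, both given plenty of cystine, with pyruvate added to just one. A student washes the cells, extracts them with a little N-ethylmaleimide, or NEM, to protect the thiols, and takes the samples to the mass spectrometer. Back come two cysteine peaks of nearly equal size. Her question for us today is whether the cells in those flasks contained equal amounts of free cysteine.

She cannot tell yet. Pyruvate holds cysteine loosely, and as NEM mops up the free molecules, the held ones let go and get counted too. A real decrease can vanish completely.

So have her leave NEM out, extract with 80% methanol, and measure something the living cells have already made permanent. Free cysteine bonds irreversibly with triose phosphates, forming 1DC and 3GC. She should divide each peak by its labelled standard and compare flasks per cell volume. If triose phosphates and export match, smaller ratios point to less free cysteine.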